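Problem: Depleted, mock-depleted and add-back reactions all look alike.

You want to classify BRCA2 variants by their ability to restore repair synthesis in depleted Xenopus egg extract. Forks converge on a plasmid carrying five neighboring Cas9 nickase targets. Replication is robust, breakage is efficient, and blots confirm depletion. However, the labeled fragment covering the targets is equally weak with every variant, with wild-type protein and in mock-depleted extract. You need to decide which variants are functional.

Likely cause: The substrate may be preventing completion in every tube. Five tandem Cas9 targets can leave synthesis at the no-repair level, probably because bound Cas9 obstructs repair. No variant can be classified until the mock-depleted reaction shows repair. Loss of linear DNA is insufficient evidence, because large products form even without completion.

Remedy:

1. Replace the substrate, which matters more than any other change. Build an array of six tet operators alternating with five Nb.BsmI sites, all nicking one strand, with a 23 bp period. Nick it in vitro and gel-purify the circles to remove the enzyme.
2. Incubate the DNA with Tet repressor for an hour and supplement the replication extract too. This inhibits resealing while letting forks through. Leave repressor out for the no-collapse control.
3. If you must keep Cas9, use a single target instead. Add the complex ten minutes before licensing ends, include a nuclease-dead control, and confirm that the guide spares your loading control. Budget about six replicates.
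4. Measure collapse in each extract from early undigested samples. Use f = 2L/(L + C), with L the linear and C the circular monomer signal. If L is obscured, use f = 2(1 − C/C₀), with C₀ the control's maximum circular signal. Fast repair makes collapse look lower.
5. Recover DNA at about two hours by phenol–chloroform extraction, since spin columns lose large repair products.
6. Digest, and normalize the nick-spanning fragment to a control fragment and then to the no-collapse reaction. Count slightly shorter bands, because repair often deletes repeats.
7. Confirm that mock depletion exceeds 1 − f/2, adjusted for replication efficiency. Compare variants only if depletion lowers the signal and wild-type protein restores it.

If one Cas9 target still gives baseline signal, run the repressor-protected array as a positive control. Do not assume that three targets or wider spacing will work, as these are untested. Rescue in this assay shows completion, and says nothing certain about accuracy.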